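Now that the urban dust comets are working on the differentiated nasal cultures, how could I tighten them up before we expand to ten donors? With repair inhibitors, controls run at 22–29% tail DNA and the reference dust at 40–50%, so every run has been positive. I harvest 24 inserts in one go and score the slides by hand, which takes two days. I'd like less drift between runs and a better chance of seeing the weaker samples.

Lower your control background first, because 22–29% can hide weak samples and the inhibitors are the likeliest cause.

1. Compare no inhibitors, your current block, a quarter of the standard concentration (0.25 mM hydroxyurea with 2.5 µM cytarabine) and the final four hours only. Full monolayer strength can raise background in differentiated bronchial cultures, and nasal ones may behave similarly. Choose whichever best separates a low dust dose from vehicle, accepting that controls may stay near 20% with inhibitors.

2. Harvest in randomised batches of six, each with a control, keeping cells cold and time to lysis fixed. If controls stay high without inhibitors, shorten dissociation.

3. Fix electrophoresis temperature, time and voltage, and include frozen reference cell aliquots to track drift.

4. Automate scoring with OpenComet, using 150 comets per insert, after checking it against your manual scores.

Confirm the settings in two donors before expanding, and give every donor its own vehicle and reference dust controls.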